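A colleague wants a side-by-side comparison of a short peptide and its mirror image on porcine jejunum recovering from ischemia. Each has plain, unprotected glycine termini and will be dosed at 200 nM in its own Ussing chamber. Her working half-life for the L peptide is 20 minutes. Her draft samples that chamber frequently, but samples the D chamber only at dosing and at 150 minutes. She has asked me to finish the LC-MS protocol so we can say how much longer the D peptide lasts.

Two samples would do for confirming that nothing happens, but I expect this D peptide to be mostly gone. Mirroring a molecule leaves glycine as it was. With that residue exposed at the ends, mucosal peptidases can keep trimming, D neighbors notwithstanding. I am making these changes to the draft.

First, I will verify the termini against the synthesis paperwork. My forecast would not apply to a capped or cyclized batch, or one ending in D-residues on both sides, any of which could be far more durable.

Second, I will pencil in 40 minutes for the D half-life, twice her L value. Using fraction left = 2^(−time since dosing/half-life), I get about 7% at 150 minutes, or 15 nM. Allowing a factor of two either way on the half-life gives roughly 1 to 55 nM.

Third, the curve must span at least 2 to 250 nM, and preferably reach 1 nM, since the L peptide should finish below 1%. I will test the bottom standard after diluting it with quench solution.

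Fourth, both chambers get the same product list, covering loss from the N terminus, from the C terminus and from both. The most abundant fragment may differ between chambers, and watching only the L product could make the D peptide look untouched.

Fifth, we rehearse with D samples at 0, 10, 20, 40, 60 and 80 minutes. Doubling is a thinly supported rule that not every lab's experience matches, so we have to test it with our own tissue condition, aperture and bath volume. The half-life is −0.693 divided by the slope of ln(concentration) versus time. A bend in that plot would rule out simple extrapolation. I also want to see products accumulate before blaming enzymes, as tissue uptake and adsorption lower the parent too.

Finally, if she scores recovery, she should also try the parent with its principal fragments. A large excess might blunt its effect, while the influence of naturally generated amounts remains unclear.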